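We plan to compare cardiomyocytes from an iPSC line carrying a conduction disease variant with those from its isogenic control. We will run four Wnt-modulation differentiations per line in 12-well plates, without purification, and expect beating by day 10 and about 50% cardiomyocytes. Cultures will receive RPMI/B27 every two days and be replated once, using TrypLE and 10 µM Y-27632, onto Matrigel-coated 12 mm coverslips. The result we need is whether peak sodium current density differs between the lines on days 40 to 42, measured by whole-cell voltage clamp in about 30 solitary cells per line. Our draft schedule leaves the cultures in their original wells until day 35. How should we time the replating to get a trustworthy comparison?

Replating on day 35 gives 40 − 35 = 5 to 42 − 35 = 7 days before recording. That interval has to be long enough for recovery and short enough to leave solitary cells.

Could it be too short? Dissociation can disturb surface channels, but reattachment and channel replacement generally take hours to a few days. Five days should cover that, and removing Y-27632 after 24 hours leaves at least four days without it. Moving to day 38 or 39 would risk comparing recovery between the lines.

The stronger argument for moving earlier is that old cultures accumulate matrix and become harder to dissociate, which could lower yield or select for hardy cells. Yet we need very few. Assuming 500,000 cells per well, 50% cardiomyocytes and only 10% recovery, we get 500,000 × 0.5 × 0.1 = 25,000, against 30/4, or about eight recordings per differentiation. Tenfold worse recovery would still supply enough, although numbers cannot exclude selective survival.

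Early replating also has a cost, because half of our unpurified population consists of other cells, many able to divide once given space. Assuming a three-day doubling time, six days allows 2^(6/3) = 4-fold expansion. Replating on day 20 and recording on day 41 allows 2^(21/3) = 128-fold, or confluence. With a nine-day doubling time, that falls to 2^(21/9), about fivefold, so overgrowth is a risk rather than a certainty. Still, with only one replating, going early exposes us to that risk and to weeks of cardiomyocyte isolation, for extra yield we do not need.

Finally, sodium current and capacitance can both drift after plating, so recording one line first could create a false difference.

We should keep day 35 and seed sparsely. The one scheduling precaution is to replate the lines in matched pairs and alternate between them on every recording day. We can be reasonably confident of finding enough recovered, solitary cells on days 40 to 42, though four differentiations per line may leave a small difference in current density unresolved.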